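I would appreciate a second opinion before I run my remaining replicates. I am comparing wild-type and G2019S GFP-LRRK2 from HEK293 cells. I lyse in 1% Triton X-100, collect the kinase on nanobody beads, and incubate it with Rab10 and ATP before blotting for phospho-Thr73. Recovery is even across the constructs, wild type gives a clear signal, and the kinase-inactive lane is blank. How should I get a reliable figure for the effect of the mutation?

Carry on with your present preparation. Lysis in Triton is a concern for the related kinase LRRK1, which is recovered well from it but with low activity, and is better isolated in CHAPS or digitonin. Your enzyme is LRRK2, for which Triton is routine, and a sensitivity in one relative is no reason to change a working assay for the other.

Run a short time course first, and choose a reaction time at which both wild type and mutant are still making product linearly. Otherwise the faster enzyme may approach a plateau and the difference will shrink. Check also that none of the bands saturates the detector.

For each independent transfection, process all the constructs together and run them on one gel. Divide phospho-Rab10 by total Rab10, and divide again by the LRRK2 signal in that reaction. Subtract any background from the inactive control, then take the ratio of mutant to wild type. Report the individual ratios with their geometric mean and a confidence interval, counting transfections as your replicates.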